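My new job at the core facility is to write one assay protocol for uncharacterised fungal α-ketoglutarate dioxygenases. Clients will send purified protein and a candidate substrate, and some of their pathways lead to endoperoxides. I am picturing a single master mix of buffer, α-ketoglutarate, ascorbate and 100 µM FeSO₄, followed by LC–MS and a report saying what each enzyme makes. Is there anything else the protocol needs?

The expected mass does not identify a product. With that much iron, NvfI delivers an isolable isomer in place of its natural endoperoxide, whereas without it the endoperoxide dominates. My own view is that free Fe(II) attacks the O–O bond once the enzyme has made it, and I would not be surprised if some clients' enzymes had the same trouble.

I will ask for protein purified without EDTA. The starting reaction will contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, for 2.5 hours at 30 °C. A second tube gets 100 µM FeSO₄, and a third gets 1 mM EDTA, so nobody mistakes unsupplemented activity for metal independence. For proteins inactive without a supplement, roughly one equivalent of iron seems worth a try, though it might not help.

We will compare retention times at the product mass, against the fungal metabolite where available, and report the unsupplemented product unless the two agree. The iron comes out of the master mix.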